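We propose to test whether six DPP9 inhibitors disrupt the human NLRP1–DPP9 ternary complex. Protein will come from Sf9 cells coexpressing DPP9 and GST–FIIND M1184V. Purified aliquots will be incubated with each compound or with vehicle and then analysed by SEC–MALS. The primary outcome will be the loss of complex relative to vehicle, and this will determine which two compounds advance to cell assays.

Starting material. The coexpression will also include SUMO–UPA, with SUMO fused directly to residue 1213. Without it free UPA is limiting, and SEC–MALS shows essentially DPP9 dimer despite convincing pull-down and coelution. The vehicle sample would then have no complex to lose, and every compound would appear inactive.

Batch acceptance. After GST capture, TEV cleavage and gel filtration, we will inject 50 µl at 0.5–1.0 mg/ml onto Superose 6. A batch will qualify if the leading part of its double peak is about 250 kDa, consistent with one FIIND and one UPA per DPP9 dimer. Batches showing only about 200 kDa will be rejected.

Local verification. Because findings vary among laboratories, we will also weigh a small preparation made without SUMO–UPA. The construct will be dropped only if this control yields the heavier species and its composition is confirmed.

Ranking. At matched protein loads, we will integrate the leading peak and divide its area by that of the vehicle sample. The two compounds giving the largest reproducible losses will advance.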